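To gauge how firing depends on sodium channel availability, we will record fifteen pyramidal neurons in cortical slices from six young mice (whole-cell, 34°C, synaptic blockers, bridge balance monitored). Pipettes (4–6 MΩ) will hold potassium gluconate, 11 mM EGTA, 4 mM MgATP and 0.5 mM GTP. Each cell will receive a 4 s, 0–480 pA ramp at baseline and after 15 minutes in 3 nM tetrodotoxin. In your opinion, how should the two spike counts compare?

I start with the dose. Tetrodotoxin half-blocks the main cortical sodium channels at several to about ten nanomolar, so 3 nM should remove very roughly a fifth to a third of the current. Pyramidal cells have enough reserve to keep spiking, but a slow ramp inactivates some channels and relies on persistent sodium current near threshold, so it should reveal partial block.

Next I wonder what the pipette does over those 15 minutes. The 11 mM EGTA buffers calcium and weakens calcium-activated afterhyperpolarisations, and gluconate dialysis can run them down too. Both would tend to raise firing and hide the drug effect. However, EGTA reaches the soma through a 4–6 MΩ tip within a few minutes, so most of that change precedes a settled baseline. ATP and GTP limit rundown, the junction potential is common to both readings, and bridge monitoring reveals changing access. Drift would need to approach a fifth of the spike count to mimic or erase the expected effect, and I would expect less in cells with stable resting potential and input resistance. A few vehicle recordings over the same interval would measure it.

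Then I consider the bath. Any citrate accompanying the toxin is far too dilute to affect calcium or pH, and the synaptic blockers are present throughout. Tetrodotoxin is hydrophilic, so tubing should take up little, and it is stable enough at 34°C for this period. Penetration into the slice may be slightly incomplete in deep cells, which would shrink the effect without reversing it.

I therefore expect fewer spikes in tetrodotoxin, by roughly 15–30%, with firing starting later on the ramp, a slightly more depolarised threshold and a slower upstroke. Most cells should still fire repetitively, and with a settled baseline I would attribute the decrease to reduced sodium channel availability.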